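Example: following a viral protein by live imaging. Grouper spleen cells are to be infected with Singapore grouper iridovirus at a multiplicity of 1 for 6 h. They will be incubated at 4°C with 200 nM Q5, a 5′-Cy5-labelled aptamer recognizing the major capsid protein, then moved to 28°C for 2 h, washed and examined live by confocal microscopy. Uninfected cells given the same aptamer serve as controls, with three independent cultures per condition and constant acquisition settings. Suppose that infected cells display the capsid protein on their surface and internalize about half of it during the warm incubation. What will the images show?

Let's follow the label. At 4°C, Q5 binds exposed capsid protein while endocytosis is stalled. At 28°C, a normal temperature for these cells, the protein carries it inward, and the final wash removes free aptamer.

What else differs between infected and uninfected cells? Infection might change permeability or fluid uptake, and that background would not cancel in our comparison. Leaky membranes, though, should be uncommon six hours into a modest infection, well before lysis, and would tend to give diffuse or nuclear staining.

Bulk uptake deserves a rough estimate because free aptamer remains during warming. If a cell retains 10 femtolitres of medium at 200 nM, it gains about 1,200 molecules. Binding concentrates aptamer on membranes, so a well-displayed protein should comfortably outshine that. Cy5 stickiness should largely appear in the controls too. Infection would have to raise these backgrounds many times over to dominate, which is possible but unlikely. A scrambled Cy5 oligonucleotide on infected cells would check it directly.

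We also shouldn't expect an exact half-and-half split in brightness, since free Q5 can label newly arriving surface protein and vesicles concentrate signal into bright spots.

So we should see infected cells with a Cy5 rim or surface patches plus distinct cytoplasmic puncta, mainly representing internalised aptamer and capsid protein, with z-sections confirming that they lie inside. Uninfected controls should be dark or faintly speckled. At a multiplicity of 1, only roughly two thirds of the cells are expected to be infected, so bright cells will have dim neighbours.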